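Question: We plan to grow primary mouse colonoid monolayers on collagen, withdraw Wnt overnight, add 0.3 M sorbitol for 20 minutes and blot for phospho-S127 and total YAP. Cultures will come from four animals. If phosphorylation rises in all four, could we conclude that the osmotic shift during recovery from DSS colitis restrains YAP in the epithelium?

Best answer: You would be using a large stimulus to infer what a small one does. That works only if the response keeps its direction in between, and it needn't when competing pathways switch on at different thresholds.

Your treatment adds about 300 mOsm/kg, whereas colonic contents gain roughly 100 early in regeneration. Four concordant cultures could thus persuade you that YAP is restrained under conditions that actually activate it.

In transformed human lines, 0.2 M sorbitol or more raises inhibitory YAP phosphorylation, but 0.1 M can lower it through OXSR1 and increase target gene expression. Reports are mixed, and for primary monolayers this reversal is only a suspicion.

To settle it, split each animal's culture across 0, 0.05, 0.1, 0.2 and 0.4 M, with matched density and lysis at 20 minutes. The top dose should raise phospho-S127 relative to total YAP. Look for a fall at 0.1 M, backed by more Ctgf and Cyr61 RNA in parallel wells, and base your claim about recovery on that dose, whichever way it goes.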